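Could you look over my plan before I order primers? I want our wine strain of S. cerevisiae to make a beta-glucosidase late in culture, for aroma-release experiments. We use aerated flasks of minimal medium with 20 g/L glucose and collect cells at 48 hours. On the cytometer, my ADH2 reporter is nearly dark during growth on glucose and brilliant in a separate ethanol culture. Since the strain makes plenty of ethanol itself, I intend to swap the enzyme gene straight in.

Order primers for SSA1 and HXT7 too. Your separate cultures skip the diauxic shift, when cells turn from glucose to their own ethanol, and ADH2 can emerge from it some thirty times weaker than your ethanol flask suggests. SSA1 is the better bet for your harvest, because its expression crests at about two days, against one for HXT7. That advice has modest backing and your strain may differ. Run all three reporters from inoculation to harvest in your glucose medium, then test the best two with the glucosidase, measuring growth and activity.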